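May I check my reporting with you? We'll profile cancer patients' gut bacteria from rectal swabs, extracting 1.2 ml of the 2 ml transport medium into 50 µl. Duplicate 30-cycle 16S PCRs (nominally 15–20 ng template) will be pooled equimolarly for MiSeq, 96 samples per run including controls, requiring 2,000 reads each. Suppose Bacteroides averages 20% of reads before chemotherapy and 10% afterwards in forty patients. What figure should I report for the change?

The first consideration is whether swabs provide enough DNA. Yields vary, but 15–20 ng amplified for 30 cycles is normally ample, and 96 samples per MiSeq run should comfortably exceed the threshold. Even at 2,000 reads, a 10% share has a counting error of roughly 0.7 percentage points, far below the observed change. Low yield would matter only if many post-treatment swabs failed, which would be evident.

The next is what cancels between visits. The extracted fraction, 1.2 of 2 ml, affects all taxa alike and needs no correction. Differences in lysis, primer matching and 16S copy number cancel less completely, because their effect depends on the other organisms present. They could shift the ratio somewhat, so the result should be described as a share of reads. Total bacterial load may also differ, and equimolar pooling discards that information: unchanged Bacteroides within a doubled community would give the same result.

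The figure to report is a fall in mean Bacteroides relative abundance from 20% to 10% of 16S reads, which is 10 percentage points, or a 50% relative reduction, with a confidence interval from the forty paired differences. It does not establish that Bacteroides cell numbers halved.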